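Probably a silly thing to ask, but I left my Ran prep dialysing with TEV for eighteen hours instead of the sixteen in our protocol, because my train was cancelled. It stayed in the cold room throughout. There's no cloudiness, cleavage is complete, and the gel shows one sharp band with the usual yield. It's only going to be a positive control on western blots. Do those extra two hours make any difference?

No, those two hours make no difference, and your prep is fine to use. Sixteen hours in a protocol is really just a way of saying overnight, and TEV digests are routinely left that long or longer in the cold. The protease is very specific, so it has little else to do once the tag is off.

The only plausible problems would have been precipitation or degradation, and your clear solution, single sharp band and normal yield show neither. A western control is also about the most forgiving use there is, since the protein gets denatured in sample buffer and only needs to carry the epitope.

Carry on with the next step as usual. When it's finished, dilute some into SDS sample buffer, heat it and freeze small aliquots at −20 °C, keeping the main stock at −80 °C. Around 5 to 20 ng per lane is a sensible starting point, because a Coomassie-sized load can swamp the neighbouring lanes on a blot.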